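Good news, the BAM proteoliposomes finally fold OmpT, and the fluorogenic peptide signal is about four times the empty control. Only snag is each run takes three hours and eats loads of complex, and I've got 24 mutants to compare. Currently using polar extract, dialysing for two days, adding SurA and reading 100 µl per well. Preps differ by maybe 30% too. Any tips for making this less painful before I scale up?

I'd shrink the reaction and measure early rates first, since that saves both complex and time.

1. Move to 20 to 25 µl in a black, low-binding 384-well plate, sealed against evaporation. Titrate BAM down in twofold steps and choose a level where the rate is still proportional to it.

2. Use your existing curves to find the shortest window that gives the same answer. Fluorescence slope reports the amount of folded OmpT, so compare slopes after the lag, before peptide runs low. Try 37 °C if you're running cooler.

3. Reconstitute small batches in parallel from one lipid stock using mini dialysis cups. Bio-Beads can cut this to overnight, but validate them on wild type first.

4. Measure incorporated BamA on a stained gel and normalise the background-subtracted rate to it, checking the other subunits too. This may remove much of the 30% variation.

5. Use single batches of SurA, OmpT and peptide, premix SurA with OmpT for a fixed time, and start with a multichannel pipette, keeping urea constant.

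6. Include wild type and empty liposomes in every reconstitution batch, and test whether snap-frozen aliquots retain activity.

Screen all 24 once in triplicate wells, then repeat the interesting ones with three independent preps. Twofold effects should stand out, but 20 to 30% differences will need more preps, as extra wells won't help.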